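When a drug switches a signal off, what have you learned? Malaria researchers test gene-activating domains by attaching them to TetR, a DNA-binding protein. A drug releases the fusion from DNA, and the reporter dims. But TetR alone can drive that reporter, for reasons unknown, so a useless domain can look active. Taking away the whole assembly tells you little about which part was working.

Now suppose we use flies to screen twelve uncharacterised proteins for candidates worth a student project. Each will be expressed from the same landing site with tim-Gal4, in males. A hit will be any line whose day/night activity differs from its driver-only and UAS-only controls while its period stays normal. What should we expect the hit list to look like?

Notice that every candidate shares something that every control lacks. Whenever that happens, the shared ingredient can score again and again, under a different name each time. Think of each protein's particular function as the domain, and the business of producing it as TetR. Our parental flies lack both. So the list may be suspiciously long, and a student could spend a year on a protein that does nothing special.

With tim-Gal4, even β-galactosidase or luciferase can shift day/night activity, leaving period and rhythm strength untouched. The burden of production is probably responsible, though that is untested. Put those two proteins into every batch, with the same driver, landing site and background, about 32 flies apiece. Keep the parental lines, and correct for multiple comparisons. Then count a candidate as a hit only when it differs consistently from both unrelated proteins as well as its parents.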